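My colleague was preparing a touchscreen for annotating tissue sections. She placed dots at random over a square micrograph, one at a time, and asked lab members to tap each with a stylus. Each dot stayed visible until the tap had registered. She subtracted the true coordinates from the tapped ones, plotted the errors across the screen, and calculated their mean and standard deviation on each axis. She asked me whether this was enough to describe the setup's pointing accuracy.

A hasty summary of dot placements can miss the regions that pull responses toward them, if people are answering from memory. Opposing pulls cancel in an average, and fitting four prototypes can hide additional regions near edges and vertices. Mapping those regions calls for chains in which one person's recalled position becomes the next person's target.

In her task, however, the dot was still on the screen when the stylus landed. Nobody had to reconstruct a vanished location, so memory had no opportunity to distort it. The errors come from aiming, parallax and the screen itself, which are exactly what she set out to measure. Chains of reproductions would add work without helping her decision.

I told her to keep the analysis. The mean of tapped minus true position gives the offset on each axis, and the standard deviation gives the scatter. Her error plot is the ordinary check for an offset that varies across the screen. She can report these along with the stylus and seating position used, and begin annotating.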